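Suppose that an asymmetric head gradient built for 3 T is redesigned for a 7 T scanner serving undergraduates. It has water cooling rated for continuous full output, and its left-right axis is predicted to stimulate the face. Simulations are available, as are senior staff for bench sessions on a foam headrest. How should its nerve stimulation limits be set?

Overheating is the familiar concern, but the cooling covers full output. More consequential is that a limit could be measured in one posture and population, then applied to another. Whatever response is most sensitive to those differences tends to transfer worst, however well the rest agree.

Here, shoulders block deeper insertion, so errors on foam probably run footward. Footward heads and older volunteers both raise thresholds, and the students could receive too generous a limit.

In one asymmetric design, the face-stimulating left-right threshold climbs about 20 mT/m per centimeter footward, rises most with age, and is much lower in the scanner than bench and simulation suggest. For this redesign, that is a suspicion to test. Measure that axis first, in the scanner, in 20–30 people of student age. Use the actual RF coil at deepest insertion, and measure the glabella's offset from isocenter on localizers. Repeat at 2 and 4 cm footward to obtain this coil's slope, and base limits on the deepest position.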